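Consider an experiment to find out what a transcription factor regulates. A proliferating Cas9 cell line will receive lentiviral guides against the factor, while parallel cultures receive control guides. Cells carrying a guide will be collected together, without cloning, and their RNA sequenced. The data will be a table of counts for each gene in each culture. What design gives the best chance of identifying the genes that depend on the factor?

Sequencing averages over cells with different editing outcomes. Those retaining function contribute roughly normal RNA, so on day t a target's departure from control is approximately

D(t) = K(t) × E(t),

where K is the share of cells without the factor and E is the average expression change within them, on a linear scale.

Three things follow. First, D starts near zero, because cutting and protein turnover take time. Second, D is diluted, as frameshifts may occupy only half the alleles or fewer. Third, nothing obliges D to keep growing, which is the weakness in allowing a week for a fuller knockout.

D can in fact collapse. Mouse Hoxb8-FL progenitors show a Gata3 knockout signature on days 3–5 and lose it from day 7. Competition might reduce K, or compensation might reduce E, but the cause remains open. So does the range of genes and cells affected, and laboratories' results disagree. Sampling soon after protein loss protects against a decline in either term, which gives the method.

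1. Make day 4 after infection the main harvest. For essential genes, collect before viability falls; day 2 serves, though it is not proven superior. If a stable protein lingers in edited cells, harvest promptly once it clears.
2. Replicate for a small D, for instance with three guides and eight replicates apiece. Include non-targeting and safe-locus controls at every harvest.
3. Sort guide-positive cells, and call targets at adjusted P < 0.1 and |log2 fold change| > 0.2.
4. Test persistence by sorting those cultures again later, measuring expression against safe-locus controls and frameshifts by deep sequencing both times.
5. Read the two together. Shrinking D with declining frameshifts suggests overgrowth. With steady frameshifts, verify that protein is absent before invoking compensation. With no response at either time, examine protein loss first.

Adopt the later day only for genes whose D holds up, and use the early one for all others.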